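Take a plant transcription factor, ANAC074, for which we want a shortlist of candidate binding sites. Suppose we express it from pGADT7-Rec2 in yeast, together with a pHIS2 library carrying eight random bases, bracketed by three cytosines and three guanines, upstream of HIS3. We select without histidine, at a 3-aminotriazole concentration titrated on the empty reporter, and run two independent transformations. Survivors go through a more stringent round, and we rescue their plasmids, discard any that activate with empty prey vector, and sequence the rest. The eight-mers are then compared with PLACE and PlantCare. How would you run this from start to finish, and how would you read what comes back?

We would run the screen as described and treat the confirmed sequences as our shortlist. There are 65,536 possible eight-mers, so we aim for roughly 300,000 library clones and at least as many transformants per run. We select without leucine, tryptophan and histidine, restreak at higher 3-aminotriazole, rescue the reporters, and retransform each with ANAC074 or empty prey before sequencing those that need ANAC074.

We then align the inserts on both strands, ranking motifs highest when they recur in different inserts and both transformations. Matches in PLACE or PlantCare suggest known elements, while recurring unmatched motifs may be new ones.

Could the fixed cytosines and guanines supply part of a site? They could, but that would still be a sequence recognised by ANAC074, and eight random bases leave room for a short NAC core to appear wholly within the insert. We simply keep the flanks attached when aligning and searching, so that edge motifs are read whole. The best candidates then go forward to base substitution and direct binding assays.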